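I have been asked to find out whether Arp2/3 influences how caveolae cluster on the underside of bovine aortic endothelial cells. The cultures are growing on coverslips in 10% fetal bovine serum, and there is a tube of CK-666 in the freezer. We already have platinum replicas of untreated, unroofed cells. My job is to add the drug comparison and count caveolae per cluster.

If I dose in growth medium, plenty of branched actin will survive, and unchanged clusters will tell me little. Even 2% serum has this problem. I'll give the cells about 18 hours in 0.1% serum, then 4 hours with 200 µM CK-666, still in 0.1%. Starvation might itself alter caveolae, so my baseline must be equally starved cells given matching DMSO.

The evidence for this regimen is qualitative, so I'll score branched networks beside caveolae in the replicas. Unless they are retained in controls and scarce after treatment, a negative result is inconclusive.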